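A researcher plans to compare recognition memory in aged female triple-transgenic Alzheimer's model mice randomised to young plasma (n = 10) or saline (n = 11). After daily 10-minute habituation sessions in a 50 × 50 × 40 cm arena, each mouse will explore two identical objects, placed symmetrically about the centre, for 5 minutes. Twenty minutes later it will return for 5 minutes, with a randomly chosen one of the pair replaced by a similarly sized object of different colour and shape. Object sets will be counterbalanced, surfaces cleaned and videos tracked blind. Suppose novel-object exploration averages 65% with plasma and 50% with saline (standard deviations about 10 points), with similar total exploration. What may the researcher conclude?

Let's start with what the tracker records, which is how a mouse divides its time between two objects. If it remembered nothing, what could push that split away from 50%?

We might suspect a favourite side of the arena. Individual mice may well have one, but the positions are symmetrical and the replaced object is chosen at random, so that preference helps novelty in some animals and opposes it in others. Even a strong 70:30 side bias would need the novel object on the favoured side for about nine of the ten plasma mice to give 65%. That is unlikely and easily checked in the records. Strong side biases would also tend to spread the scores more widely than the 10 points we see. Counterbalancing and cleaning similarly leave little room for an attractive object or a scent mark to favour one group.

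Next we ask whether plasma just makes mice livelier. That would raise time at both objects, whereas we have a proportion and similar total exploration. A change in eyesight or taste for novelty is not strictly excluded, but it would have to take preference from nothing to 65% while leaving overall interest in objects unchanged. Nothing here points to that.

Without a memory benefit, then, we would expect similar scores in both groups. Instead we have a 15-point gap with a standard error of about 4.4, giving t of about 3.4, p of about 0.003 and a 95% interval of roughly 6 to 24 points. The plasma group is also clearly above chance.

The researcher may conclude that young plasma improved novel-object recognition at a 20-minute delay in these aged female model mice, consistent with better short-term recognition memory, while saline mice showed no detectable preference. The experiment does not establish the mechanism, a lasting benefit, or whether the plasma must come from young donors.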